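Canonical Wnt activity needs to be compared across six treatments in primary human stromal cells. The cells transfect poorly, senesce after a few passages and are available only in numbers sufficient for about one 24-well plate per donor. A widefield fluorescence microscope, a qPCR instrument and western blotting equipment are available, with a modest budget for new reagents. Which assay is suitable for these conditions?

Use RT-qPCR for AXIN2, a direct Wnt target that needs few cells and no transfection. Add NKD1 for support, and normalise to two stable reference genes.

One plate accommodates six treatments, vehicle and a positive control in triplicate. Use Wnt3a at about 100 ng/ml or CHIR99021 at 3 µM as that control. Treat early-passage cells at matched density and harvest at 24 hours, or around 6 hours if direct effects matter most. Lyse in the well and use a low-input RNA kit.

Run at least three donors, preferably five, and analyse ΔCt values paired by donor, with donors as the replicates.

Western blotting is worth adding only to examine β-catenin stabilisation, as it takes more cells. Widefield nuclear staining is too easily distorted by cell shape to rank treatments. In fibroblasts, TGFβ can also raise LEF1 and β-catenin, including the nuclear and "active" pools, without activating Wnt transcription. This may vary between cell types, so check any such rise against AXIN2, and use the per-cell nuclear to cytoplasmic ratio if you stain.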